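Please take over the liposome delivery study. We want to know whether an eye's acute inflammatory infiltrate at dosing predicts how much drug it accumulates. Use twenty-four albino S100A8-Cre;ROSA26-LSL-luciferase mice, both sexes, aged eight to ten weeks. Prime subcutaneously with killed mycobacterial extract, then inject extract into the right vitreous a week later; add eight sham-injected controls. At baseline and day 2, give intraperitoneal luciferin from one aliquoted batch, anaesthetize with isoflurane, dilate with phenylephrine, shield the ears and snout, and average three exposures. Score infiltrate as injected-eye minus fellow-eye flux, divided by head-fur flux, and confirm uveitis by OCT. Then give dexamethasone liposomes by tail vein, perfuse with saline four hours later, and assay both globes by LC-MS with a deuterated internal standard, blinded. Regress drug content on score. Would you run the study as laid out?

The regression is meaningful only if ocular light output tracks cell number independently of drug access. The first question is therefore whether this driver lets the infiltrate be seen at all. Cre permanently switches on luciferase in any cell that has expressed it, and these mice carry the reporter in every tissue. Subtraction works only if the eye's signal rises clearly above the variation in its surroundings, and shielding the ears and snout leaves the eyelids exposed.

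Reasoning makes poor contrast only a possibility. What follows was found experimentally in these lines, on a small evidence base. S100A8-Cre gives no reliable difference between inflamed and fellow eyes in living mice, even when most infiltrating cells are neutrophils. Exposed skin glows before induction and may mask the eye, although the cause is unproven. Excised inflamed eyes do glow, and the failure may not apply to other organs or to labelled cells transferred into reporter-free hosts. This study, however, images acute mycobacterial uveitis in intact reporter mice, exactly where it occurs. The score risks being mostly noise, falsely suggesting that infiltrate does not predict uptake.

Run the study in albino LysM-Cre;ROSA26-LSL-luciferase mice instead, keeping twenty-four induced animals and eight shams. Their between-eye signal peaks around day 2 and agrees in time course with flow cytometry, so it can serve as a relative measure of myeloid infiltrate.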